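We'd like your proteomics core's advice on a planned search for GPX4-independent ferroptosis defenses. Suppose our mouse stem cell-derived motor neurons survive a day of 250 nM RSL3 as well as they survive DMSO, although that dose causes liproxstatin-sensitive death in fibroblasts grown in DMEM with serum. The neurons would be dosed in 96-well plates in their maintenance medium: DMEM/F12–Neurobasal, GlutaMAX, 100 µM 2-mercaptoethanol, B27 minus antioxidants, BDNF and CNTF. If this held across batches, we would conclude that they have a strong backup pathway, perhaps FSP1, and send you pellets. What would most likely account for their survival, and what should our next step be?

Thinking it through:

Survival under RSL3 in antioxidant-free B27 would usually suggest an intrinsic defense, and FSP1 is a reasonable candidate. But the neurons and fibroblasts are in different media. If these neurons actually depend on GPX4, what could keep them alive?

Vitamin E is the usual culprit, and this supplement omits it. The fibroblast response shows that the RSL3 stock works. Albumin in B27 could bind some drug, but serum contains albumin too. A limited supply of long polyunsaturated fatty acids could lower sensitivity, although B27 provides their precursors, so I rank that as a secondary possibility.

What stands out is the 100 µM 2-mercaptoethanol, which the fibroblasts never receive. It converts cystine into forms that enter cells without system xc, raising the supply of cysteine for glutathione and other protective sulfur species. That could support whatever GPX4 escapes inhibition at a modest dose. It is also a thiol in 400-fold excess over an electrophilic drug, although direct quenching may be slow at neutral pH. Either way, the medium still contains a substantial reducing agent, and survival does not establish that GPX4 was fully disabled. Repeating across batches would reproduce the same confound.

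I think protection by mercaptoethanol is the likeliest explanation, with moderate confidence and less certainty about its mechanism. Some labs see this protection against RSL3, however, and others do not. Hold the pellets and run an RSL3 dose response in neurons and fibroblasts, both in neuronal medium with and without mercaptoethanol, including vehicle and liproxstatin arms. Keep the thiol-free conditions on separate plates, because mercaptoethanol is volatile and could protect neighboring wells. If withdrawal reveals liproxstatin-sensitive neuronal death, the resistance came from the medium. Proteomics becomes worthwhile if the neurons still survive while fibroblasts in the same thiol-free medium die.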